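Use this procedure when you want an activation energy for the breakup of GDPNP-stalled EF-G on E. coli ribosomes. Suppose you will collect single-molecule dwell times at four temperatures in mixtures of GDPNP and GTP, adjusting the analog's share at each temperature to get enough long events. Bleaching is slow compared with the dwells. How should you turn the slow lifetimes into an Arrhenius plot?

1. Keep both nucleotide concentrations fixed across temperatures, and report them. More analog relative to GTP can lengthen stalls severalfold, probably because escape involves nucleotide exchange, so adjusting the mixture would distort the slope.
2. Repeat at a distant ratio, such as 3:1 alongside 1:2, fitting each slow lifetime τ freely. One mixture cannot show that τ is intrinsic.
3. Plot ln(1/τ) against 1/T for each mixture, with T in kelvin. The slope is −Eₐ/R.
4. Combine the series only if shared lifetimes fit well. If τ shifts with the ratio, report an apparent activation energy for each mixture.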